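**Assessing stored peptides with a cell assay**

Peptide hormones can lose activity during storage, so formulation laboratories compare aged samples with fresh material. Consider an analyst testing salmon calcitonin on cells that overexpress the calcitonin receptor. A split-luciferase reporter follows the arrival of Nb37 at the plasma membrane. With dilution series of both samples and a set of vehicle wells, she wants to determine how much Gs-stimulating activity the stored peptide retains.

Nb37 recruitment cannot be assigned to Gs alone when a receptor also couples to Gq/11, as the calcitonin receptor can. The sensor responds to activation of either family. Both contributions depend on agonist, so both survive vehicle subtraction and may shape the concentration-response curve.

The remedy is to measure under Gq/11 blockade. Expose half the cells to 1 µM YM-254890 for 30 minutes at 37°C, and maintain that concentration during recording. Give the rest matched DMSO (0.1%). Record for 5 minutes before and 30 minutes after adding peptide or vehicle. For each pretreatment, calculate:

Response = mean fold over baseline with peptide − mean fold over baseline with vehicle

Build the fresh and stored concentration-response curves from the inhibited cells, whose response represents Gs. The additional signal in DMSO approximates the Gq/11 contribution, subject to crosstalk.

This behavior is established only for VIPR1 and the adenosine A2B receptor, overexpressed and strongly stimulated in HEK293 cells. For calcitonin, compare the paired time courses across the dilution series, particularly their early peaks. Where they coincide, blockade is unnecessary.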